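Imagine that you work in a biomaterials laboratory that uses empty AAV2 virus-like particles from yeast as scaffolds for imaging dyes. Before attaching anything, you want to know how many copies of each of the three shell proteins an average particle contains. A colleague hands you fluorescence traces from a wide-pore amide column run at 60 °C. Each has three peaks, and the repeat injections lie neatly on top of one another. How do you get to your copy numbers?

A fluorescence detector cannot tell which protein emitted the light. An area belongs to one protein only if the column has separated it from its neighbors. Here the separation is HILIC, in which proteins partition into a water-rich layer. That process is considered exothermic, so heat loosens retention, and VP1 runs into VP2. At 60 °C, you can lose about half of the apparent VP1:VP2 ratio and rank the two backward. Those neat overlays would look just as neat.

So go back to the instrument and cool the column to 25 °C. Your solvents are water and acetonitrile, both containing 0.1% difluoroacetic acid. On a 2.1 × 150 mm column, load at 85% acetonitrile, then try descending from 64.5% to 58.5% in 21 minutes at 0.1 mL/min. Be patient, because everything comes off later. Look for VP3, then VP1, then VP2. A little peak between the first two is probably modified VP3, so integrate it separately.

Is 25 °C always best? The evidence is thin, stops at that temperature, and does not extend to reversed-phase methods. For your own particles and column, compare 25, 45 and 60 °C. Choose on VP1/VP2 resolution while watching recovery and carryover. When the two trade area and their sum stays put, think overlap.

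Now do the arithmetic. Divide each area by that protein's tryptophan count, divide by the sum of those quotients, and multiply by 60. This rough brightness correction lowers the AAV2 VP1:VP2 ratio by around 20%, but it won't unmix peaks.

Finally, get a second opinion from deconvoluted intact mass spectrometry, which tells coeluting proteins apart. Total each protein's extracted ion areas across its proteoforms and normalize to 60, remembering that neither detector is absolute. If overlap remains and you have no second opinion, quote VP1 and VP2 together. And whenever a hot column tells you VP2 is ahead, run it cool before you believe it.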